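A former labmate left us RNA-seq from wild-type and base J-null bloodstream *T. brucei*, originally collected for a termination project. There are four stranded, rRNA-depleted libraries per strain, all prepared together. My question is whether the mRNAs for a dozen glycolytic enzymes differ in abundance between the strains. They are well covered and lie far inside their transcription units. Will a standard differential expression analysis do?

Count only the sense reads over your genes, and then run the standard analysis. Check the counting software's strand setting on a highly expressed gene first. Give raw counts for all genes to DESeq2 or edgeR, inspect how the replicates cluster, and extract fold changes and adjusted p-values for your enzymes. Treat nearly identical tandem copies as a group, because their reads cannot be assigned reliably.

Library choice would matter if you were pursuing your labmate's termination question. Depleted libraries carry tenfold to a hundredfold more background antisense than poly(A) libraries, and that is the likely reason they show almost none of the peaks that J loss produces near termination sites. Poly(A) libraries have their own blind spot, the widespread rise after H4v loss, so a general termination survey needs both.

You are measuring abundant sense transcripts, whose coverage is similar with either preparation. Background on the opposite strand does not dilute stranded mRNA counts. Use the eight libraries you have, and describe the results as mRNA abundance in rRNA-depleted RNA.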